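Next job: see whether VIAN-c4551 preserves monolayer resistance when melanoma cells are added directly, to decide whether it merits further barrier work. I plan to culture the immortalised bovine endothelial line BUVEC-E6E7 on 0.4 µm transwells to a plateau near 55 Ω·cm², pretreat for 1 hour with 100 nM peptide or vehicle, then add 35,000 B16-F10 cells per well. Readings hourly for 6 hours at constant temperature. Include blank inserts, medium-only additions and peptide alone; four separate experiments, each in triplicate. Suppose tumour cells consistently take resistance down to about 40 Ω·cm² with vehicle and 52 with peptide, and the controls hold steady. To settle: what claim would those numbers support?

Those numbers would support the claim that pretreatment with 100 nM VIAN-c4551 largely prevents the fall in resistance caused by B16-F10 cells in BUVEC-E6E7 monolayers over 6 hours. That is enough to justify further barrier work.

Resistance falls by about 15 Ω·cm² with vehicle and 3 with peptide, so roughly 80% of the loss is prevented. Steady medium-only wells rule out disturbance from the addition, blanks account for the insert, and constant temperature removes a major source of drift. Peptide alone leaves resistance unchanged, so it is not merely raising the baseline and masking the same fall. A plateau of 55 Ω·cm² is modest but reasonable for endothelium from outside the brain.

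Could the result be peculiar to an immortalised bovine line? Primary human cells might differ in sensitivity, but both arms here use the same cells, so their origin cannot create the gap between peptide and vehicle. The line would be a poor choice if it failed to form a barrier or ignored the tumour cells, and these readings would show that it does both jobs. How well the effect carries over to human endothelium is a question for the work this experiment is meant to justify.

Go ahead as planned. Average the triplicates, compare the blank-subtracted time courses with the four experiments as the replicates, and report the result as protection against tumour-cell-induced loss of endothelial resistance in this model.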